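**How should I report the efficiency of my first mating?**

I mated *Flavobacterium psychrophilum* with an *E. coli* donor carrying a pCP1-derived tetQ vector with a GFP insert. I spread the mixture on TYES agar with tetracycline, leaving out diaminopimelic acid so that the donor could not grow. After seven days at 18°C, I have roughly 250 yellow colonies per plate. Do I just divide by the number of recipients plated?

**Best answer:** That count is no evidence of transfer. Tetracycline-TYES can let hundreds of ordinary recipients grow by days 6–7, even when the donor has no plasmid. Eliminating the donor does nothing to stop them.

Replace the tetQ coding sequence with aac(6′)-aph(2″), keeping the expression signals, and select on 10 µg/mL gentamicin. Expect real transconjugants in about 3–4 days. Experience with this swap is limited, so run a matched mating with a plasmid-free donor, which should give blank plates. Restreak your candidates and confirm the plasmid by extraction before reporting an efficiency.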